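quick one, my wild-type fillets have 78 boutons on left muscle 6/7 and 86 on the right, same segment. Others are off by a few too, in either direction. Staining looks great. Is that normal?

Yes, that's normal. Your two sides differ by about 10%, and each junction grows somewhat independently, so small differences in either direction are expected. Both counts are also reasonable for third instar muscle 6/7.

When you compare genotypes:

- Stick to one segment, usually A2 or A3, since counts vary along the body.
- Average left and right for each larva, aiming for about 10 animals per genotype.
- Count blind, and normalize to muscle area if larval sizes differ.

Keep both counts and carry on.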